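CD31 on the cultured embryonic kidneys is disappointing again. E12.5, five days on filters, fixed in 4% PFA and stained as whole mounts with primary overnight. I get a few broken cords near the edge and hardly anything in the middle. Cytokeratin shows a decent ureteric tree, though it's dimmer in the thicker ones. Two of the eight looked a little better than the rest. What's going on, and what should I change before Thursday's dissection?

My best bet is poor antibody penetration, given the dimmer cytokeratin in thick explants, though vessels also regress without blood flow.

- Fix for 20 to 30 minutes, permeabilise and block in 0.5% Triton with serum, then give the primary 48 to 72 hours at 4°C and the secondary overnight. Clear before imaging.
- Before Thursday, cryosection and restain a spare explant. Central vessels mean penetration is the problem, while an empty centre suggests real loss.
- Include a freshly fixed embryonic kidney. If that is weak too, try another CD31 antibody or endomucin.

On Thursday, leave some surrounding mesenchyme attached, since it supplies vessels, and fix a few at days two and three. In case they are regressing, give half 50 ng/ml VEGF-A, and use the earlier endpoint if that fails.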